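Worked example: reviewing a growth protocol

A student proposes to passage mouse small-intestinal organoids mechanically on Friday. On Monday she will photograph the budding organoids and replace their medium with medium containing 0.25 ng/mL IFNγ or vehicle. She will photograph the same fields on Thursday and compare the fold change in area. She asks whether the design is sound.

The design is sound. Timing becomes a concern when IFNγ reaches fragments within minutes of mechanical passage, because it can then reduce establishment and give a false impression of inhibited growth. These organoids will have had three days to establish, and the cytokine arrives through a simple medium change, so no further wait is needed. The student should add IFNγ and vehicle with Monday's feed, follow the same organoids to Thursday, and interpret a difference in fold change as an effect on growth.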